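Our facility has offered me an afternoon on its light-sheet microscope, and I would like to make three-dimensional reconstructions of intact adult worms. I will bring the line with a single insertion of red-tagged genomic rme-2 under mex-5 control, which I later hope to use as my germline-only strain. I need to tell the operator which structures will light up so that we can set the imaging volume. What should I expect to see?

I should expect red germline signal and be ready for tag in the intestine too. This construct can give gut signal, and changing microscopes does nothing to that. Gut granules also autofluoresce, so a glowing intestine will not settle anything by itself.

I will ask for volumes covering whole animals and bring untagged adults of the same age. Both strains get identical mounting, laser power and exposure, in red and green. I will compare intestinal cells far from the gonad, at similar depths. If the transgenic cells are clearly brighter in red only, the tag is there. If intensity and pattern agree, I will call the glow autofluorescence.

A positive result would not show that the protein was made in the gut, or that endogenous RME-2 is found there. It would mean that this line cannot be my germline-only strain. In that case, my first attempt will be cDNA with synthetic introns at the same insertion site, and I will adopt it if it keeps germline expression, loses the gut signal and still rescues.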